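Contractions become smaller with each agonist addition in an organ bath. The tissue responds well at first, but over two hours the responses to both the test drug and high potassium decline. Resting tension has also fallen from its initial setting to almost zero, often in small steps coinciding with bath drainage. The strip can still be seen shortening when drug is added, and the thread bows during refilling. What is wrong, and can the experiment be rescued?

The mounting is most likely slipping. Each drainage tugs on the strip and lets out a little length, so it now spends its contraction taking up slack thread. Since it still visibly shortens, it can probably be rescued.

1. Find the slip by marking the thread and watching a drain. Check the knots first, then the tissue for tearing at its attachments, then the holder and transducer clamps. Retie on undamaged tissue or tighten as needed.

2. Restore the original resting tension gradually and equilibrate for 20 to 30 minutes, until it holds through several washes.

3. Wash by overflow, or drain slowly and refill down the wall.

4. Give high potassium twice. If the responses agree within about 10 to 15% and approach the original, restart the drug series with that new reference.

If tension holds but potassium responses stay weak, replace the buffer and check gassing and temperature. Use a fresh strip if that fails or the tissue is tearing.

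Exclude the responses recorded while tension was falling. They aren't evidence of desensitization, and normalizing to potassium won't reliably correct them, because the tissue's working length kept changing.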